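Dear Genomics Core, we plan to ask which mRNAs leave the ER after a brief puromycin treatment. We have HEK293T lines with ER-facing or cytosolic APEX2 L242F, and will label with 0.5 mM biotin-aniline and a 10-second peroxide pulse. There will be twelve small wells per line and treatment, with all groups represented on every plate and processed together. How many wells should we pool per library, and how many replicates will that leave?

Batch effects are normally the first concern in such a design, but your balanced plates and joint processing take care of them.

The pooling calculation depends on yield per well, and yours rests on a setting carried over from another application. Such settings are easily mistaken for fixed properties of a method. If one restricts the reaction, experimenters end up spending sample to make up for a shortage of reagent.

Your 0.5 mM originates in protein labeling, and it holds RNA recovery down. You would pool more wells than necessary, be left with fewer replicates, and perhaps miss real but modest departures from the ER.

Please base the design on 5 mM biotin-aniline. In this system it yields significantly more RNA, even with your short pulse, with no apparent penalty in spatial specificity and little toxicity from the probe alone. Order enough for the whole experiment, because biotin-phenol at that concentration markedly increases off-target capture and cannot replace it.

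We cannot turn that gain into a well count without a measurement. Label a few spare wells from each group with 5 mM biotin-aniline for 30 minutes at 37°C, followed by 1 mM peroxide for 10 seconds. Quench, extract immediately, treat with DNase and send us the streptavidin eluates. We will find the smallest pool that meets our library input in the weakest group, and divide your twelve wells accordingly, aiming for at least three independently cultured replicates.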